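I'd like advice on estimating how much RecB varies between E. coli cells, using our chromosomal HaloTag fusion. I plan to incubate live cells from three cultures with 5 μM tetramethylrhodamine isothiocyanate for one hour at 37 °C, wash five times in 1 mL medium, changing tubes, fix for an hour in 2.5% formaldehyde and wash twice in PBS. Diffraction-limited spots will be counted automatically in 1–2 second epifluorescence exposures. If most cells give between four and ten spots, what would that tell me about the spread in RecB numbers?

The dye you name, tetramethylrhodamine isothiocyanate (TRITC), is not a HaloTag ligand. HaloTag forms its covalent bond with a chloroalkane linker, which TRITC lacks. The isothiocyanate instead reacts with amines on proteins generally, so it has no reason to prefer your fusion.

That makes nonspecific staining decisive here. A cell contains a few million protein molecules and only a handful of RecB, and its surface offers many accessible amines before the dye even enters. Five washes and tube changes will remove most free dye, but they cannot remove dye that is covalently attached. I would expect diffuse or envelope staining, perhaps with bright patches that the software scores as spots, and much the same picture in cells without the tag.

Four to ten spots per cell would therefore tell you nothing about the spread in RecB, however plausible the numbers look. They would reflect uneven staining, dye aggregates and your detection threshold.

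Check the vial in case this is just a naming slip, and use the chloroalkane HaloTag TMR ligand. With that reagent, your concentration, incubation and washes are reasonable, and retained dye should be low. Process the untagged parent alongside to confirm that it gives almost no spots. You can then calculate the mean and variance for each culture, comparing cells of similar length, since growth through the cell cycle alone produces about a twofold range in copy number.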